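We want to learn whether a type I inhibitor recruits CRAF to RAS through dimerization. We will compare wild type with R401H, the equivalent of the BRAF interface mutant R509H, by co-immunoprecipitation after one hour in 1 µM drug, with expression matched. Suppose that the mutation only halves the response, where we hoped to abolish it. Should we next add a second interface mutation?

This design borrows a mutation from a relative and takes its selectivity on trust. Because a protein's activities share one fold, an edit aimed at one can injure another, making the intended target seem more important. In flies, a domain swap that blocks cleavage of the receptor Robo1 transfers badly to Robo3: in cultured cells it leaves cleavage intact and removes binding to a helper protein. Weak signalling could then be blamed on the wrong event.

For CRAF, the unexamined activity is binding the inhibitor. Half a response might mean residual dimers, but it might also mean less bound drug. A second mutation could disturb the pocket further, delivering the hoped-for blank lane for the wrong reason.

In BRAF, R509H weakens type I binding some four- to sevenfold and leaves type II binding intact. For CRAF this is only a suspicion, so test it before building anything. Measure the compound's affinity for purified wild-type and R401H kinase domains. Then follow both dimerization and RAS association in cells, over doses wide enough to cover any loss of affinity. If dimers persist, another mutant is worth trying, with its own binding measurement. If none retains binding while losing dimers, report the requirement as unresolved.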